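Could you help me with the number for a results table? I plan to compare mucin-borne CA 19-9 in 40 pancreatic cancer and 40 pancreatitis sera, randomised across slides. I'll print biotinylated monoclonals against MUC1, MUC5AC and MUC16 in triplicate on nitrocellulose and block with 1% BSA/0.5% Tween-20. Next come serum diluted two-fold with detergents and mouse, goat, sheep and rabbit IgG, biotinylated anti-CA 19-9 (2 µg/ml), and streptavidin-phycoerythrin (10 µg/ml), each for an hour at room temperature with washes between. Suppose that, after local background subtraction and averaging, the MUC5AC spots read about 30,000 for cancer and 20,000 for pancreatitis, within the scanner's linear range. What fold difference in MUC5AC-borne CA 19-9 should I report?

In a sandwich array, the printed antibody captures the mucin, the detection antibody binds CA 19-9 on it, and streptavidin-phycoerythrin lights up the biotin. Fluorescence tracks the glycan only if the detection antibody is the sole source of biotin in the spot. In your design the printed antibodies are biotinylated too, so streptavidin will bind them directly, whether or not they have captured anything.

That contribution is likely to be large, because the printed antibody will usually far outnumber the captured mucin molecules. BSA and Tween will not mask its biotin, and neither will the added IgGs. Local background subtraction will not remove it, since it measures the nitrocellulose around the spot, where no antibody was printed. Randomisation simply gives both groups the same problem.

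So you should not report a fold difference from these readings. Their ratio is 1.5, but each includes an unknown signal from the capture antibody. If that were 5,000, the real ratio would be 25,000 to 15,000, or about 1.7. If it were 18,000, the ratio would be 12,000 to 2,000, or 6. A reproducible gap would still suggest more MUC5AC-borne CA 19-9 in cancer, but 1.5 would understate the difference by an unknown amount.

Print unbiotinylated capture antibodies and keep the biotin on the anti-CA 19-9. If you must use the existing stocks, switch to a directly fluorescent detection antibody and omit streptavidin. Include buffer-only arrays to measure each spot's blank, and a dilution series of pooled serum to check that signal is proportional to concentration, which the scanner's linear range does not guarantee.

For slides already printed, a streptavidin-only array will reveal the size of the offset. Subtracting a buffer-only blank could give a rough estimate, but the number for your table should come from the corrected assay.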